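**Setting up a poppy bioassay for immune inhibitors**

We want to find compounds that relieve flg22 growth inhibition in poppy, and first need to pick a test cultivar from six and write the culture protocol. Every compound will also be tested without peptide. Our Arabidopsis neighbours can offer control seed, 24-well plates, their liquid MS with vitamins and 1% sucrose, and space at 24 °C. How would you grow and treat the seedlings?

**Best answer**

Most people would warn that the compounds may affect growth themselves, but your peptide-free wells cover that. Think instead about selecting among new candidates with materials optimised for something else. Whatever lies outside the working range of those conditions looks inert, however capable it is. For instance, DNA lesions carrying a peptide seem resistant to the repair enzyme APE1 in its everyday buffer, but are slowly cut in a slightly acidic, low-magnesium one, for reasons still unknown.

Your neighbours' medium carries a comparable risk. With 1% sucrose, flg22 inhibition in poppy can be absent or erratic, even when Arabidopsis behaves perfectly. Sugar may pay the growth cost of defence, though that is untested and the evidence is narrow. You could discard usable cultivars, then screen with almost no inhibition for a compound to relieve.

Make your own treatment medium without sucrose. Germinate for two to five days on solid MS, where sugar is fine, then move seedlings into 500 µL of sucrose-free MS with vitamins at pH 5.7. Add 5 µM flg22 or water, grow for five to seven days under 16-hour light, and weigh at least eight per treatment. Expect about a quarter less weight with peptide. Before rejecting any cultivar, run this beside otherwise identical 1% sucrose wells, and choose one with healthy controls and repeatable inhibition without sugar.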